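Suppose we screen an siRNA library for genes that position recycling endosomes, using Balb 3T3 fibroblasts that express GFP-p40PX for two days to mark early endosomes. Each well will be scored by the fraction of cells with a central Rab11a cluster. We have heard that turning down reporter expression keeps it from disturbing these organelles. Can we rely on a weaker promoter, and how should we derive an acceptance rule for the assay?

Begin with what produces the score. A cell can lack a central cluster through ordinary variation, through the knockdown, or through the reporter. Attributing loss to an siRNA therefore requires an intact baseline in reporter cells.

At ordinary expression for two days, that baseline is gone. The PX probe eliminates the central compartment, scattering Rab11a and leaving transferrin in enlarged probe-positive endosomes. A knockdown cannot disperse a cluster that is already absent, so real hits would be missed. The damage requires PI3P binding, and probably reflects the probe denying other proteins access to the lipid.

Turning expression down is a reasonable first attempt, but it may not be enough, as even dimmer cells lose their central transferrin receptor. Nor can a release curve certify the new promoter, because release is normal in cells without the compartment. The acceptance rule must rest on the structure itself.

1. Express the reporter from the candidate promoter for as long as the screen requires, using non-targeting siRNA.
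2. Prepare matched wells with GFP alone and with the R57Q reporter, which cannot bind PI3P. Use untransfected neighbours as a third reference.
3. Load labelled transferrin for 45 minutes, fix, stain Rab11a, and collect confocal stacks that include the space under the nucleus.
4. Score a few dozen cells per group, covering the dim end of the range. For each marker, calculate F = cells with a central cluster / cells scored.
5. Compare the groups. A lower F with the reporter than with the three references reveals damage due to PI3P binding.
6. If F is lower, weaken or shorten expression further and repeat every step.

Screen with the reporter only if F matches the references for both markers. If no detectable expression level passes, run the library in reporter-free cells and stain endogenous EEA1 after fixation.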